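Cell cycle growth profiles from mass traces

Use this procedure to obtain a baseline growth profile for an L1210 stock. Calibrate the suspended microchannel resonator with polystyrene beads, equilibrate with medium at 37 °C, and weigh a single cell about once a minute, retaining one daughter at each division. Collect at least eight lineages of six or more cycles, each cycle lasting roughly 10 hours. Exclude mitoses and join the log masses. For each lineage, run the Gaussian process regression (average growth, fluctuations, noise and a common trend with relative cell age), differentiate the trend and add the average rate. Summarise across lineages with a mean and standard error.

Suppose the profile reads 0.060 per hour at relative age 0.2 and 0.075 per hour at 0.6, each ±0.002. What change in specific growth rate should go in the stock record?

Resonator weighing is most straightforward for objects like your calibration beads, which are rigid and of fixed density, so that buoyant mass is proportional to the amount of material. An L1210 cell changes its water content, and it is worth asking whether that could imitate faster growth. Water taken up has almost the same density as the medium, however, and adds very little buoyant mass. The signal mainly follows dry material, and the pronounced swelling occurs in mitosis, which you exclude. An extra 0.015 per hour sustained for a few hours would require buoyant mass per unit dry mass to shift by several percent, a substantial change in composition for steadily cycling interphase cells. Any constant calibration factor disappears when you differentiate log mass.

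The regression has its own requirement. Separating a repeating trend from fluctuations suits smooth records with comparable cycles, and L1210 cells supply these, since they grow in suspension and divide regularly and nearly symmetrically. The weak point is the join, where a mismatch or the missing mitotic interval could distort the derivative. But ages 0.2 and 0.6 lie roughly two and six hours after birth, each with many readings on both sides. A small joining error should have little effect that far away, and smoothing would more likely soften a broad rise than create one. The two rates also sit sensibly around the 0.069 per hour expected from a ten-hour doubling.

Record an increase in specific buoyant mass growth rate of 0.015 per hour, from 0.060 at relative age 0.2 to 0.075 at 0.6, or about 25%. Treating the errors as independent gives a standard error of about 0.003 per hour, or roughly five percentage points. Since both values come from the same lineages, their paired differences will give you the more exact uncertainty.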